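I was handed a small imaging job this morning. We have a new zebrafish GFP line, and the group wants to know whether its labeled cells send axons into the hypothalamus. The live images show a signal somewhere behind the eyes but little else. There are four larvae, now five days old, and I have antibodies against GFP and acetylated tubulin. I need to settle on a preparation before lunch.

Ventral views like these come from brains taken out of the head, usually by hand at about five minutes each. That becomes a burden with a hundred larvae, when I would fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the brains free, accepting poorer bright-field detail and the loss of some antigens. I have only four, however, which means about twenty minutes with forceps. Piloting a digestion would take longer and use up my specimens. I will fix in paraformaldehyde, dissect by hand and stain as usual.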